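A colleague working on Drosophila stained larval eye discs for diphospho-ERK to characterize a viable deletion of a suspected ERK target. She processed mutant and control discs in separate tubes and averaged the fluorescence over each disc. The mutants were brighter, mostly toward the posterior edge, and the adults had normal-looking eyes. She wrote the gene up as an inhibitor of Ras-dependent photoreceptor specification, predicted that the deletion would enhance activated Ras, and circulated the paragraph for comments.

Review: The images suggest more phosphorylated ERK, but the paragraph makes a claim about what ERK accomplishes. The extra signal may lie outside the cells choosing their fate. Also, a target that both relays the signal and provides negative feedback could, when lost, raise phosphorylation while lowering output.

The worm germline offers a warning. Loss of rskn-1 adds diphospho-ERK in the gonad loop, whereas Ras-driven small oocytes are linked to activation in early pachytene. The mutation actually suppresses activated Ras and enhances a weak ERK allele. The feedback explanation is unproven, and this fly gene may behave differently, so I recommend testing it as follows.

1. Above all, put the deletion into both an activated Ras background that makes extra R7 photoreceptors and a weak rolled (ERK) background that loses some. Count R7 cells per ommatidium alongside the single mutants and wild type. Fewer R7 cells in both combinations would mean that the gene promotes this output. More in both would support an inhibitor.

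2. Raise all genotypes side by side at two temperatures, since even a null can have a temperature-dependent phenotype.

3. Repeat the stain with the genotypes distinguishably marked, pooled in one tube and mounted on one slide. Set the exposure on wild type.

4. Score the furrow, the zone of R7 recruitment and the posterior edge separately, and compare the pattern with the single mutant's R7 counts. Extra signal elsewhere, with normal counts, is no basis for predicting enhancement.

5. Check a downstream readout in the relevant cells, ideally phosphorylation of another validated ERK substrate.

A published phosphatase mutant would also need checking before use as a reference. In worms, labs disagree about whether losing lip-1 raises or lowers germline signaling. For now, the paragraph should describe where staining appears increased and leave the gene's role open.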